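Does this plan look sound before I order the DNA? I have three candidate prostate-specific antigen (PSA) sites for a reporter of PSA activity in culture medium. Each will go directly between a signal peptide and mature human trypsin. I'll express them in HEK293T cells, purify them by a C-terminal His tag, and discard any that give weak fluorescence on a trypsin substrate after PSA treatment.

Most people would begin with that direct swap, but omitting trypsinogen's acidic propeptide can depress activity enough to make you discard a good site. Keep the whole propeptide between the signal peptide and each candidate, with cleavage exposing trypsin's first isoleucine. The tradeoff is that enterokinase can still trigger your reporter.

The benefit is known for one PSA site and may differ among yours. Order both versions of all three, and compare equal amounts over 24 hours, with and without PSA, before eliminating any.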